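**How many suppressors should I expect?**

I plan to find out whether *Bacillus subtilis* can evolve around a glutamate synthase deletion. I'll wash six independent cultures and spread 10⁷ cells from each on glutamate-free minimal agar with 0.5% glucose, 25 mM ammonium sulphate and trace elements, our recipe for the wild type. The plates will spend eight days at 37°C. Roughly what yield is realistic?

**Best answer**

Your recipe was designed around one pathway, and you are using it to audition others. An input that satisfies an efficient system can leave an inefficient one with no visible output, so that "less able" reads as "unable". Blots of the yeast kinase Chk1 have a similar problem: a weakly phosphorylated mutant can look unmodified in an extract assay that works well for the wild type.

Your input is ammonium, and your weak performer is aspartase, a degradative enzyme that can run backwards and supply glutamate through aspartate transaminase. A new mutant using this route probably assimilates too slowly at 25 mM ammonium sulphate to form a colony. Expect empty plates, which would suggest that a quite accessible bypass is out of reach.

Finding it takes far more substrate than the standard recipe provides. Pour glucose minimal agar with 134 mM ammonium sulphate and 74 mM urea, and compare it with your recipe and with each addition alone. Extra ammonium yields suppressors readily, and the combination yields the most. Keep your inoculum, and pick colonies from about day three through at least day eight. If a plate stays bare, raise the substrate before you blame rare mutations and spread more cells.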